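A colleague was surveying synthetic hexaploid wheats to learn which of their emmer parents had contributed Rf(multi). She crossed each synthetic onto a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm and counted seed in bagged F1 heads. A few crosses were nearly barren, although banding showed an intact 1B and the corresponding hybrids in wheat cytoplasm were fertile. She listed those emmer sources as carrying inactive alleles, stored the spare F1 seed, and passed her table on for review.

The inactive calls should be withdrawn until the chromosomes have been tested in a backcross. In kotschyi cytoplasm, a 1BS arm can leave an F1 almost barren and still restore normally in the following generation. Both generations carry one copy, so low dosage is no explanation. Her fertile controls show that the failure involves the cytoplasm, but they cannot assign it to the emmer allele. Each synthetic contributed a whole set of other chromosomes as well.

The spare seed lets her do the necessary work.

1. Sow the doubtful F1s and pollinate them with the 1RS.1BL maintainer. Using the F1 as the mother keeps the kotschyi cytoplasm, and any intact 1BS in the offspring must be the emmer's.
2. Pick out 1B + 1RS.1BL plants with markers or banding. About half will qualify, so sow twice the number needed.
3. Raise them beside a known single-dose restorer, the sterile tester and wheat-cytoplasm controls. Bag heads before flowering and divide seeds by spikelets for every plant.
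4. Judge them against the single-dose restorer, which should give about 2 seeds per spikelet, or two thirds of full set. Similar values indicate an active allele.
5. Where plants remain barren, continue backcrossing and try a second tester before calling the allele inactive. Any combination intended as a hybrid needs its own fertility test too.

She should not save effort by growing an F2 from the occasional selfed grain. Pollen without the restorer competes poorly in this cytoplasm, so sterile plants may fall far short of the expected quarter, and the ratio would mislead her.

Recovery is the most probable result, but it is known from only a handful of wheats and is not assured for synthetics. Genetic background may contribute, though the cause has not been established. Her own backcross plants will show what applies here. Meanwhile, the table should read "F1 sterile, allele not yet determined".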